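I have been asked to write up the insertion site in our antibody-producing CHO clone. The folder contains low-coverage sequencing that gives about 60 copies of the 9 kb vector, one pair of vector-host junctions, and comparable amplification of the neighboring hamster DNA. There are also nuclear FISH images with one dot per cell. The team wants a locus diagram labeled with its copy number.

I should divide the copies among arrangements before labeling anything. The mapped junctions are conspicuous because they repeat with the hamster DNA. A vector-only concatemer would have only two host junctions, which this coverage could miss. It could also share the FISH dot and fit within the error of my depth estimates.

I will request a vector-probed Southern blot with an enzyme that cuts the vector once. Head-to-tail copies will run at 9 kb, whereas alternating repeats will give bands predictable from the breakpoints. If those junction bands carry a fraction f of the signal, my label becomes about 60 × f. A noncutting digest will check for free circles.

Next I need combed DNA, counterstained and probed for vector and flank in different colors. I will classify about a hundred vector-positive fibers, including any lacking flank. Since fibers break, I will compare the highest alternating counts with 60 × f, using the same passage throughout.

I do not know how often CHO clones carry both forms. Meanwhile, my caption will read, "Alternating array supported; additional vector-only arrays not excluded."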